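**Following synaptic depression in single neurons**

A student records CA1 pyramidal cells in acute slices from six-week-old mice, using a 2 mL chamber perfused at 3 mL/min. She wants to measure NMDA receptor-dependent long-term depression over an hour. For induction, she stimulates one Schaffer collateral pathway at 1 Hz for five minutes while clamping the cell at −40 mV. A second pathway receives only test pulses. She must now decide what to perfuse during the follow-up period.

The choice depends on how the receptors were activated. When NMDA is added to the bath around a young adult slice, some neurons can stay depolarized permanently despite washout, probably because the drug clears slowly. Such an application is best ended with five minutes of 100 µM APV.

Here the agonist is glutamate released by electrical stimulation. Diffusion and transporters remove it rapidly after each pulse, so induction ends when the train stops. The chamber's exchange time plays no part, and an antagonist would have no lingering drug to counteract. She should continue with ordinary ACSF.

After pairing, she returns the cell to its baseline holding potential and resumes test pulses at the original rate and intensity. She monitors series resistance and holding current, applying acceptance limits chosen beforehand. For each pathway, she divides the mean response over the final ten minutes by its baseline mean. A sustained fall in the paired pathway, with little change in the other, indicates input-specific depression rather than general deterioration of the recording.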